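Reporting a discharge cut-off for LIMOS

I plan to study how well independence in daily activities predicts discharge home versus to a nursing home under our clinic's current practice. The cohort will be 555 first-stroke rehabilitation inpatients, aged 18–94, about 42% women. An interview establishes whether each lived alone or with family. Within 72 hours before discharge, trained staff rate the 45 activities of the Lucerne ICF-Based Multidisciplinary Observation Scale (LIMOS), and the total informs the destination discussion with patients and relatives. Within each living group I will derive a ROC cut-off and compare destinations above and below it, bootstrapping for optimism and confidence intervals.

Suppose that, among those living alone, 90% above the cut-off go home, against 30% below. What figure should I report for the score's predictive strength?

Report the contrast you observed: among patients living alone, 90% above the cut-off went home against 30% below, a difference of 60 percentage points, or three times the probability. That corresponds to a positive predictive value of 90% and a negative predictive value of 70% for discharge home. Give the optimism-corrected versions with confidence intervals, repeating the cut-off selection in every bootstrap sample. Add sensitivity, specificity and the area under the ROC curve, which need your full data.

Age and gender could influence both the score and the destination, but that would call for adjustment only if you were claiming that independence causes discharge home, or that LIMOS adds information beyond demographics. You are asking how well the score predicts. If a low score partly reflects old age, it still identifies the patients who go to a nursing home, so the figure needs no discount.

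Similarly, the score's use in the discharge discussion is part of the practice you set out to describe. State that in your methods, and present the result as its performance in your clinic.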